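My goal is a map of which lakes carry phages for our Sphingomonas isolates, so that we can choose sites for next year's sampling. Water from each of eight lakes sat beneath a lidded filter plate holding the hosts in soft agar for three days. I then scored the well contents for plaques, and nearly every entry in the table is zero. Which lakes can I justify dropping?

Loosely lidded filter wells lose liquid even while touching water, and soft agar may then yield no phage, so your zeros cannot exclude any lake. Repeat with adhesive PCR film pressed onto every rim, without vents. Phages still enter, and aerobes can still support enrichment. Confirm that volumes hold. Because hosts may differ, also spike a reservoir with a known phage at 10^6 PFU/mL: well titre divided by reservoir titre should be near one without its host and much higher with it. Choose sites from the repeated screen.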